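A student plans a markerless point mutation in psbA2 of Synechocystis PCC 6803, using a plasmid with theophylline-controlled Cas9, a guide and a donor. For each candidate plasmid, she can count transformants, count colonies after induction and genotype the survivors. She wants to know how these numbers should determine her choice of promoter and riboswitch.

Transformants must first survive uninduced Cas9, so their number falls as leak rises. Induction must then eliminate roughly twenty wild-type chromosome copies, so inadequate expression leaves unedited survivors. Edited colonies therefore equal cells plated × fraction surviving × fraction of survivors edited, provided transformants exist. Minimizing expression, as with PconII, sacrifices the last factor, while weak but leaky riboswitch C secures neither requirement. Satisfy both with strong Ptrc, its 5′ UTR and constant region, and tight riboswitch B. Few loci have been tested, so measure that yield yourself. Afterwards, cure using PnrsB-driven, LVA-tagged MazF.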